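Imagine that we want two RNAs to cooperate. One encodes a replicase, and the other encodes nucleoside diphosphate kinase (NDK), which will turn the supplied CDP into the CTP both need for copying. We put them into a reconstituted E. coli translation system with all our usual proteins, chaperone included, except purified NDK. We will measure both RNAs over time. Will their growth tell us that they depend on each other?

Notice the chaperone. Trigger factor preparations can bring high NDK-like activity, and stringent repurification does not reduce that activity. Treat our batch as a possible carrier. Leaving out purified NDK therefore does not ensure that the replicase needs its partner. Fortunately, peptide synthesis does not require trigger factor, so we leave that out as well. We send the remaining proteins through two successive affinity columns in stringent buffer and wash the ribosomes in salt and detergent. Some activity will linger, so we measure the partner's contribution as growth beyond that of the replicase RNA alone.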